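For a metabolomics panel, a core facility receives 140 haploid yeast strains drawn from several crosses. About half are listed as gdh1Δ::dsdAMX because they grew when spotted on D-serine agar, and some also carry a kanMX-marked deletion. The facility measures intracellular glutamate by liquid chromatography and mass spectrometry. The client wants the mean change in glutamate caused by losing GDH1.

Each label records growth, which depends on D-serine uptake and nitrogen source as well as on the cassette. Such labels can be considerably less accurate than those from antibiotic plates.

Let the true means be D for deleted strains and W for intact ones. If the classes are equally common and a random fraction e of each is mislabeled, the listed deletion group averages (1 − e)D + eW, while the other averages (1 − e)W + eD. Subtracting gives (1 − 2e)(D − W). At e = 0.15, for example, 30% of the difference vanishes, however precise the spectrometer is.

Meanwhile, the fraction listed as deleted is (1 − e)/2 + e/2, which is one half for any e. The ratio therefore reveals nothing, and control strains vouch only for their own backgrounds.

The labels must consequently come from DNA. Run a PCR distinguishing intact GDH1 from the cassette on all 140 submitted stocks, retest conflicts from single colonies, and compare the confirmed groups. Typical values of e are poorly known, so estimate this panel's from the fraction of labels overturned.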